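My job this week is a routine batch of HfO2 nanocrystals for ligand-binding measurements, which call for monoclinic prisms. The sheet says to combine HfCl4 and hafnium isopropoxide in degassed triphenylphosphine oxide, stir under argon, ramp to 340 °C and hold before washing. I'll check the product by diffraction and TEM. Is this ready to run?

The precursors ride through the whole warm-up, and crystals born early can differ from those born at full heat. I know that this matters in trioctylphosphine oxide. There a ramp gives monoclinic rods, while dropping the solids in at 340–390 °C gives tetragonal dots, probably by bypassing nucleation at lower temperatures.

For the ramp to cost me anything, though, the medium has to give different products by the two routes. Mine is triphenylphosphine oxide, which gives monoclinic prisms either way, with essentially the same size and shape. Hot addition would gain me nothing. I'll combine the ingredients, ramp to 340 °C and work up the batch as written.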